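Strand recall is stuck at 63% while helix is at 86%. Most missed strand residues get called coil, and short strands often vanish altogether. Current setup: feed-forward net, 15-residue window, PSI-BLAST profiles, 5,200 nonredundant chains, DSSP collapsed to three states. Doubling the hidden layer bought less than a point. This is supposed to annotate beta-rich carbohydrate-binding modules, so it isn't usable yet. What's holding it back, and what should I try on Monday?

The main limit is probably the 15-residue window. Helices are stabilised locally, whereas a strand depends on partners that may be dozens of residues away, and extra hidden units can't recover information outside the window. Your numbers are typical of this design. Class imbalance adds to it, since strand makes up only about a fifth of residues and coil becomes the safe guess. Predicting each residue independently also makes short strands easy to lose.

On Monday, first check how you collapsed DSSP. If isolated bridges (B) count as strand, score E and B separately, since some vanished strands may just be single bridges, which are hard for any predictor. Then multiply the strand probability by factors from 1.2 to 2 before choosing the class, and plot validation precision against recall. If you reach useful recall with tolerable precision, keep that adjustment. If false strands pile up immediately, the model needs more information.

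Either way, I'd next train a two-layer bidirectional LSTM on whole chains with your existing profiles. Start with 128 to 256 units per direction, dropout of 0.3 to 0.5, Adam at 0.001 and early stopping, and mask padding in the loss. A dilated CNN spanning 100 or more residues is a faster alternative. Your 5,200 chains are enough for either. If strand still lags, swap the profiles for frozen ProtT5 or ESM-2 embeddings, which help most when homologs are scarce.

Judge each change on held-out carbohydrate-binding modules, with their families excluded from training. Track strand precision, segment overlap and recall by strand length, and expect short edge strands to remain the hardest. Turn off any smoothing rule that deletes short segments.

If you mainly need the annotations, run DSSP on AlphaFold models instead, trusting regions with pLDDT above about 70. These compact domains usually model well, many are already in the AlphaFold database, and the result will probably beat anything you train on this set.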